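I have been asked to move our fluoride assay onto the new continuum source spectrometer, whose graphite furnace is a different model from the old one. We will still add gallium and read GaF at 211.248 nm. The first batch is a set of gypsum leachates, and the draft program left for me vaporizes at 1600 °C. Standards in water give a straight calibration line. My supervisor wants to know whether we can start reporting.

Gypsum leachates are full of calcium, and those standards contain none. At 1600 °C I could lose roughly a fifth of the signal, probably because atomized calcium takes fluorine as CaF, and the calibration would never show it. Any phosphate would also give a larger positive bias. I want only enough heat to form GaF efficiently. I will scan a standard and a leachate from 1000 to 1600 °C and settle just past the signal maximum, probably near 1300 °C. That figure may shift between furnaces, so I will confirm recovery with and without calcium at our actual load before reporting.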